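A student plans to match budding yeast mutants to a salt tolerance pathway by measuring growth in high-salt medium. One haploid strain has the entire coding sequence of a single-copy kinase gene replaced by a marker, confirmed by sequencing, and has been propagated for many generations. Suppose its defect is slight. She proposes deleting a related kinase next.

When can a slight defect mislead?

It can mislead when the supposed null might still make protein. In flies, the frameshift drpr^CR1 retains short isoforms despite negative staining. Such alleles warrant a blot and a deficiency cross.

Could this strain retain an isoform?

It could not. Its only copy of the coding sequence is gone, and repeated division has diluted away any inherited protein.

What should she do next?

Redundancy is a reasonable hypothesis, so she should make the double deletion and compare its growth with both single mutants and wild type.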